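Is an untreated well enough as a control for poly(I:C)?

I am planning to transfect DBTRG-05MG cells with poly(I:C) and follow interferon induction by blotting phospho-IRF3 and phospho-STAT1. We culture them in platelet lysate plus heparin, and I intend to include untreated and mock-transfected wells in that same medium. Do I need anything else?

You need a different medium. In these cells, platelet lysate plus heparin raises phospho-IRF3, phospho-STAT1 and phospho-STAT2 within two days, with nothing else added. Both of your controls would start out stimulated, and setting them to one would conceal it. Cutting the lysate to 2.5% still leaves phosphorylation up.

Is the lysate itself setting off a type I interferon response? My best guess is yes, with heparin or the lack of bovine serum as less likely contributors. You can act without settling that, because 10% fetal bovine serum (FBS) with neither additive gives a lower baseline.

Could your cells stay activated after switching? I think it is possible enough to check. Compare unstimulated cells in your usual medium, FBS, and FBS plus 2 U/mL heparin at 24 and 48 hours. Measure phospho-STAT1 and IFN-β and MxA mRNA against FBS cultures never grown in lysate, and include interferon-treated wells to show responsiveness.

If the baseline is high, try two or three FBS passages and retest, replacing the stock if it persists. Then do every transfection in 10% FBS.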